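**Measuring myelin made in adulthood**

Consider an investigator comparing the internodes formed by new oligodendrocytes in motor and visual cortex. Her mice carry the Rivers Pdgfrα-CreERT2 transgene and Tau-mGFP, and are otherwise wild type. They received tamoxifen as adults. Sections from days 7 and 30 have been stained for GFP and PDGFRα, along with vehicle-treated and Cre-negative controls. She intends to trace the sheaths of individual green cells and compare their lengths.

Such tracing requires a driver and reporter that are specific in combination. Trouble can arise when Tau-mGFP is paired with the highly efficient Kang BAC Pdgfrα-CreER line, where widespread GFP may obscure individual cells even after one tamoxifen dose. That caution rests on limited evidence and does not extend to validated pairings.

These animals carry the separate Rivers line, which labels a subset of oligodendrocyte progenitors and their progeny with this reporter. The investigator can therefore follow her plan.

She first makes the routine checks that controls are clean and single cells are resolvable. Among green cells, she sets aside PDGFRα-positive progenitors and PDGFRα-negative premyelinating cells, which lack internodes. Only about a fifth of labeled cells in motor cortex will be myelinating at day 30, so she should image generously. She then measures complete internodes in confocal stacks, averages them by region within each mouse, and compares the paired averages. Because no gene is being knocked out, partial recombination has no phenotype to dilute, and a second driver is unnecessary.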